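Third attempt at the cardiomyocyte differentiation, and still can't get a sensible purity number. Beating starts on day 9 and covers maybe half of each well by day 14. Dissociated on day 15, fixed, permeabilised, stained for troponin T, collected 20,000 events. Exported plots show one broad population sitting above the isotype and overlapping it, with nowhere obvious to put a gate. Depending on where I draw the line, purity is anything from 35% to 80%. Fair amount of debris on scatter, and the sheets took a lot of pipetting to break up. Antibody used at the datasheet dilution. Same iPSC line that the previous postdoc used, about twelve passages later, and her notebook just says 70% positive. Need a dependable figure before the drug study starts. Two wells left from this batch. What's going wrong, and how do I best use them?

My best bet is that harsh dissociation is producing damaged cells that bind antibody nonspecifically, with untitrated antibody further blurring the separation.

Titrate first on leftover fixed cells, using undifferentiated iPSCs as the negative. Then digest one well with collagenase II (about 1 mg/mL, 30 to 60 minutes at 37°C), followed by TrypLE until it disperses with minimal pipetting. Strain, add fixable viability dye, fix in 4% formaldehyde, and stain in saponin with BSA, trying three dilutions if you had no leftovers. Gate live singlets against the iPSCs.

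Keep the second well to confirm. If the peaks still overlap, replate it and count troponin-positive cells by imaging. Beating area and the old 70% are unreliable benchmarks, so measure each drug study batch.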